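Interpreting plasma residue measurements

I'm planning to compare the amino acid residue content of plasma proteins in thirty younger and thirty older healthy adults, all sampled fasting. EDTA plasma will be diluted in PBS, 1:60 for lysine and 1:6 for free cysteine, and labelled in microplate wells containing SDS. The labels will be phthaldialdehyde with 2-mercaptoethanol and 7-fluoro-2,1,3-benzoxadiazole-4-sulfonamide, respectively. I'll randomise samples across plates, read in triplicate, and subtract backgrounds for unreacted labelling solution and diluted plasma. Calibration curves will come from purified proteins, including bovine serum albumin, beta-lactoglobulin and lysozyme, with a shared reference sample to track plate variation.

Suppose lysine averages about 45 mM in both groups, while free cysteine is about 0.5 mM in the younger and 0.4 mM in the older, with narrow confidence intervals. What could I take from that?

With no reducing step, your cysteine label sees only reduced thiols, and in plasma these are mostly albumin's Cys34. The signal therefore depends on both the amount of albumin and the oxidation state of that residue.

Could the older group simply have less albumin? Explaining the whole difference would take about 20% less, which is a lot for healthy adults. Albumin also supplies roughly two-thirds of plasma protein lysine, so lysine should then fall by around 6 mM unless other proteins compensated, and yours is unchanged. Small molecules matter little, since free amino acids contribute only a few millimolar of amine in both fasting groups, and small reduced thiols total roughly 0.01 to 0.02 mM.

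Both sets of values are physiologically plausible. You could conclude that bulk protein lysine content is similar, while the older group has about 20% less free thiol, both per volume and per lysine. The most likely explanation is greater oxidation of albumin Cys34 with age, largely to mixed disulfides, rather than a change in amino acid composition.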